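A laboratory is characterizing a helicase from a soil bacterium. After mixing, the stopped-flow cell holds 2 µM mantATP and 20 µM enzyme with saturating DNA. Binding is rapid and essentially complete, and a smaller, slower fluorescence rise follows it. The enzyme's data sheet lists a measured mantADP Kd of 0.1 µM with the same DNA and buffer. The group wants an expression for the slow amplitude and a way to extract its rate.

The expression follows from counting the fluorescent species.

1. Take free nucleotide as the baseline. Each bound species adds its fraction of the total nucleotide, f, multiplied by its enhancement over free nucleotide, ΔF.

2. Just after binding, the label is in the initial triphosphate complex, T. The signal per nucleotide is fT × ΔFT.

3. At the end, the label is diphosphate, D. Only the bound portion is enhanced, so the signal is fD × ΔFD.

4. The slow amplitude is the difference, A ≈ fD × ΔFD − fT × ΔFT.

5. With enzyme in excess, free enzyme is close to total enzyme, and the binding equilibrium gives fD ≈ [E]/([E] + Kd).

6. Consider when this would mislead. If the diphosphate Kd were near or above the enzyme concentration, half or more of the product would leave. With fast cleavage and release, that dimming would occur at the rate of any preceding conformational change and could cancel its rise. An analog with a more tightly held product would then be needed.

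7. Insert the present values. Here fD ≈ 20/20.1, which exceeds 99%. Individual molecules may dissociate, but rebinding keeps practically all of them on the enzyme. Product loss cannot appreciably distort this trace, and mantATP is suitable as it stands.

8. Since fT is also near one, the amplitude reduces to A ≈ ΔFD − ΔFT. The ordinary reading is correct: the slow rise measures how much brighter the final complex is than the initial one.

9. Fit the usual double exponential, F(t) = F∞ − A1 exp(−k1t) − A2 exp(−k2t), and inspect the residuals. The fast rate k1 describes binding, and A2 is A scaled by nucleotide concentration and instrument response. Report k2 as the observed rate of conversion after binding for mantATP. Whether cleavage or an earlier rearrangement sets that rate is a separate question from extracting it.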